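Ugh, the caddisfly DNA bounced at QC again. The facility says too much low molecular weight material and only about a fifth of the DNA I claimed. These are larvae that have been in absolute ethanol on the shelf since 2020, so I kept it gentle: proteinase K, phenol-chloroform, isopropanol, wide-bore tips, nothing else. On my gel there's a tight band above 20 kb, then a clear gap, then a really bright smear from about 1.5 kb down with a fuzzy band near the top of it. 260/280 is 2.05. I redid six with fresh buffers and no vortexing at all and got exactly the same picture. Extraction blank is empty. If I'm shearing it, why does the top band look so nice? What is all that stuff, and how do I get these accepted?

That bright smear is almost certainly RNA, and your DNA is probably fine. RNA can survive for years in strong ethanol, even on the shelf. Your protocol has no RNase step, and phenol-chloroform with isopropanol recovers both. The fuzzy band fits partly degraded ribosomal RNA, and 2.05 is the ratio you'd expect from an RNA-rich prep. Absorbance counts that RNA while the facility's fluorescent assay largely ignores it, explaining the fivefold gap. Shearing would give a smear trailing down from the top band, with no clear space.

To confirm, treat a few microlitres with DNase-free RNase A for 30 minutes at 37 °C and run it beside an untreated aliquot. If the smear disappears and the top band stays, rescue your existing extracts:

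- Add RNase A to about 100 µg/ml and incubate for 30 to 60 minutes at 37 °C.
- Clean up, because digested RNA still absorbs at 260 nm. Use 0.6x AMPure-type beads, mix gently, wash twice with 80% ethanol and avoid overdrying.
- Elute in 10 mM Tris, pH 8 to 8.5, for 15 to 30 minutes at 37 °C, since long DNA releases slowly.
- Quantify with a Qubit dsDNA assay and submit that figure. Expect a 260/280 near 1.8 and a NanoDrop reading much closer to the Qubit.

If the smear survives RNase, it is degraded DNA from storage or gut contents. Remove it with 0.45x beads or a short-read eliminator kit, and dissect out the gut next time.

Your true yield will be about what the facility measured, less cleanup losses, so check it against their minimum and extract more tissue if necessary. Avoid pooling larvae if this is for an assembly. For long reads, ask for a Femto Pulse trace too, as an ordinary gel compresses everything above roughly 20 kb into one tidy band.

In future preps, add RNase A after the proteinase K digest and before the phenol, which will then remove the enzyme for you.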